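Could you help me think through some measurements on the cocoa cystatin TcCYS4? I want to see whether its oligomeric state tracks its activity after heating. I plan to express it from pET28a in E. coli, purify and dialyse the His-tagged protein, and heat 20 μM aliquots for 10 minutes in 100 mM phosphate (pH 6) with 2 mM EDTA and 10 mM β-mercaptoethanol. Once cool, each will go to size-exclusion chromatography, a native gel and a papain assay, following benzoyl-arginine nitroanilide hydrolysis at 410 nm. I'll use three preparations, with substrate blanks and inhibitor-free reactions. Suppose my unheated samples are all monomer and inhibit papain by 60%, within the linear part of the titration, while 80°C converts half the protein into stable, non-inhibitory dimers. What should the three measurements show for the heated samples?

I'll start with the amounts. Converting half of 20 μM protein leaves 10 μM monomer and makes 5 μM dimer. That is two monomers per dimer by number, but equal amounts by mass, which is what absorbance and protein staining approximately report.

Could the papain assay hide that loss? If inhibitor were in excess, halving it might barely change the rate. But 60% inhibition lies within the linear part of the titration, and halving the active inhibitor moves further into that range. Substrate depletion should not interfere either: at roughly millimolar substrate, an absorbance rise of 0.1 consumes only about 11 μM, or around 1%.

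I also wonder whether the mixture could change during measurement. Chromatography and electrophoresis take tens of minutes to hours, and the assay dilutes the protein, so a rapidly exchanging dimer would give inconsistent answers. These dimers are stipulated to be stable, however, as fits the high barrier to undoing a cystatin domain swap. Mercaptoethanol would not undo such a swap, and whatever reaches the assay helps keep papain active. Even if some oxidises during heating, ten minutes is unlikely to exhaust 10 mM in the presence of EDTA.

So I expect the three measurements to agree. Size exclusion should show the monomer peak at about half its original area, plus an earlier peak of roughly equal area at about twice the apparent mass, with total recovery unchanged. The native gel should show the monomer band at about half intensity and a comparably strong dimer band, most likely migrating more slowly. With the same total cystatin added, papain inhibition should fall from 60% to about 30%, so the blank-corrected rate at 410 nm rises from 40% to about 70% of the inhibitor-free rate. Restoring 60% inhibition should take about twice as much heated sample.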